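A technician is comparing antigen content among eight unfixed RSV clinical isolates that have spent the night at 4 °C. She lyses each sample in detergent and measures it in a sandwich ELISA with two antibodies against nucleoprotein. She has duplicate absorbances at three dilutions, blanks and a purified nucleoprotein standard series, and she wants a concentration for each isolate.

Absorbance in this assay arises when captured nucleoprotein binds an enzyme-linked detection antibody. The reading is therefore A = B + f(c), where B is background, c is the concentration in the well, and f is the response defined by the standards.

If storage left only a fraction r of the target recognizable, the reading would become A = B + f(rc). That matters when the target is prefusion F on unfixed clinical isolates. A day at 4 °C can sharply lower r in a sensitive isolate without changing total F, which is why such work starts with brief handling at 20 °C.

Here both antibodies recognize nucleoprotein released by detergent. The shape of F never enters the signal, so its loss contributes no such factor, and ordinary calibration applies.

For a sample diluted d-fold, including the lysis step, the original concentration is C = d × f⁻¹(A − B). The technician should fit a four-parameter logistic curve to the blank-subtracted standards, interpolate readings within its working range, confirm that the corrected dilutions agree, and report their mean.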